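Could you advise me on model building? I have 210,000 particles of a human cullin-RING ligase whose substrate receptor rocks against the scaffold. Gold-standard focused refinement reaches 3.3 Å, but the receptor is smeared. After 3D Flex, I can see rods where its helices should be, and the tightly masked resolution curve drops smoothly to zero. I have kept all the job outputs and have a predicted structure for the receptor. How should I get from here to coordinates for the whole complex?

First find out how much of the flexible map you can trust. Its two halves share one deformation model, which can introduce correlated noise. If that noise sits mostly in the solvent, your tight mask hides it. Noise substitution corrects for correlation caused by masking, so it does not settle this question.

1. Keep the focused refinement of the same particles as your control.

2. From each job's unfiltered half-maps, calculate the Fourier shell correlation without a mask, then with the same tight mask. Per shell, FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²), where F₁ and F₂ are the halves' Fourier coefficients.

3. Follow the unmasked curves right out to Nyquist. This is the deciding step. They should drop earlier than the masked curves and remain near zero. A late plateau, bump or rise found only after 3D Flex suggests overfitting, so record where it starts. If both jobs show it, look for a common cause, such as duplicate particles.

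4. Compare density and local resolution between the maps, treating scaffold and receptor separately.

5. If the unmasked curve is clean and the density is better, refine against the flexible map to its local resolution.

6. If the curve is suspect, distrust everything at or finer than the onset. Use the flexible map only for the receptor, provided it is resolved at clearly coarser resolution. Low-pass filter to that local resolution or slightly coarser, and fit your prediction with distance restraints, leaving side chains uninterpreted. Then refine the entire ligase against the focused map with reference restraints.

7. Confirm that the helices sit in the filtered density, and calculate the model-map FSC against the focused map. Report masked and unmasked curves, and say which map supported each region.

How often this happens, and how much it affects protein density, is not established. Even a clean curve cannot prove that your map is unbiased.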